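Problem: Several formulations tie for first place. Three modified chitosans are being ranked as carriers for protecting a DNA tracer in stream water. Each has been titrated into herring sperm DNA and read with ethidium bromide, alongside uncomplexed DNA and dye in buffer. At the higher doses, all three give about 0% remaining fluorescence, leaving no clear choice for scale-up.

Unbound ethidium has a fluorescence of its own, and some polymers reduce it. Subtracting dye alone then removes too much, so unequal carriers can all appear perfect. PNIPAm-PEG-polylysine copolymers can take away about a quarter of this background, although that estimate is tentative and does not predict what chitosans will do.

To resolve the tie, proceed as follows.

1. Repeat the titration with a DNA-free well for each chitosan at each dose, matching the dye, buffer, timing and temperature. This is the essential change.
2. Measure these wells (P), the complexes (S), stained free DNA (D) and dye alone (B) on one plate.
3. Find the quenching from q = 1 − P/B. Keep the original calculation only if q is always indistinguishable from zero.
4. Compute 100 × (S − P)/(D − B) and compare the plateaus.

Negative values in the old results hint at quenching, but their absence does not clear a polymer. Treat the new values as approximate dye accessibility. Verify binding with a gel shift, and judge compactness by light scattering.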